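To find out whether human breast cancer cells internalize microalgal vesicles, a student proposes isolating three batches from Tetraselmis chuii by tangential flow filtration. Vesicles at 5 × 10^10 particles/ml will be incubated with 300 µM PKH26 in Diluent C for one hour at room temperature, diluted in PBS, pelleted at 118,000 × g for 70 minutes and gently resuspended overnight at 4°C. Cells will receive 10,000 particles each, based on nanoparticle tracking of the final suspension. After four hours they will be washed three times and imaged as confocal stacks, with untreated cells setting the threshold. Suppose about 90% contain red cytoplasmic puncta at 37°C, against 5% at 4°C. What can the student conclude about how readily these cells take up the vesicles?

The student can conclude that the cells internalize red material in a temperature-dependent way, but cannot say how readily they take up vesicles.

PKH26 forms vesicle-sized aggregates, especially at a concentration as high as 300 µM and on dilution into PBS. These pellet with vesicles at 118,000 × g, are counted by nanoparticle tracking and give similar puncta when endocytosed. Cold blocks uptake of both, while untreated cells only define autofluorescence. The 90% could therefore reflect vesicles, dye particles or any mixture.

The student should process vesicle-free dye identically, apply an equal volume to cells, and repeat the experiment using less dye and vesicles separated from aggregates on a density gradient.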